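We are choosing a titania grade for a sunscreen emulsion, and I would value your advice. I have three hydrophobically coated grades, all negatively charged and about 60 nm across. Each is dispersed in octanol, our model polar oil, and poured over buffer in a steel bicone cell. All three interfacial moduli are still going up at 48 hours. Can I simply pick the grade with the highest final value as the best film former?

That ranking might reward whichever grade settles most. Octanol absorbs water, which may aggregate your titania and drop it onto an interface that repels it. The bicone counts that pile as film. Presaturating could hasten the problem. This is extrapolated from indirect evidence on silica, so test each grade.

1. Hold dispersions for 48 hours in steel cups at your working depth, using dry, partly wet and saturated oil, and dry oil over buffer. Monitor cloudiness and supernatant concentration.

2. Calculate deposited monolayers as N ≈ ΔcH/(0.6ρd), from the mass concentration lost Δc, oil depth H, particle density ρ and diameter d.

3. If water drives losses, use dried oil and compare moduli only before appreciable deposit forms.

4. Look for reduced pendant drop tension relative to particle-free oil at several pH values, excluding leached coating as the cause. Ideally, include a positive grade as a control.

An endless rise with haze and unchanged tension indicates probable sedimentation. Make trial emulsions before rejecting any grade, because vigorous mixing can overcome the barrier to adsorption.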